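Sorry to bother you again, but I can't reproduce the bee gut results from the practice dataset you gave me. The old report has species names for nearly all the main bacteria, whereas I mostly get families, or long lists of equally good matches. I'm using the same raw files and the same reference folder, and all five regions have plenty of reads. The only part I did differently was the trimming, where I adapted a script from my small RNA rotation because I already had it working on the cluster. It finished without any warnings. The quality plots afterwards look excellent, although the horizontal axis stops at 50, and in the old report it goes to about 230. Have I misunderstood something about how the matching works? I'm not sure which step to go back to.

Go back to the trimming. Your small RNA script has almost certainly cut every read to 50 bases, which is why the plots stop there. Related bacteria are often identical over such a short stretch, so the matching can only give you a family or a list of ties. There was no warning because the script did what it was told.

Look for a fixed length setting, such as `--length 50` or `-l 50` in Cutadapt, `CROP:50` in Trimmomatic, or `--max_len1 50` in fastp. Remove it, along with any maximum length filter. Also replace the small RNA adapter settings with removal of the primers for all five regions, and raise the minimum length to around 100, provided your shortest amplicon is comfortably longer. If the old report lists its trimming settings, copy those.

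Rerun one sample from the raw files into a fresh output folder, so that nothing reuses the short reads. The plots should reach about 230 again, most reads should survive, and the species names should return. Then run the rest. If the reads still stop at 50, run `seqkit stats` on the files from each step to see where they shrink, and check for a read length setting further down the pipeline.

A few ties between close relatives are normal even at full length. And it's no bother, you spotted the right clue.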